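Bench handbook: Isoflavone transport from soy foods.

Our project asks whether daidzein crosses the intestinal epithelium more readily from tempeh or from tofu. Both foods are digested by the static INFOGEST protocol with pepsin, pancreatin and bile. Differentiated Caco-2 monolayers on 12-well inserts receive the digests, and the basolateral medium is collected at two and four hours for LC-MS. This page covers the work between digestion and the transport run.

1. Digest water in parallel and treat it identically, so that you can separate the effects of digestive fluids from those of soy.
2. Centrifuge the finished digests at 4,500 × g for 10 minutes at 4°C to remove solids.
3. Spin the supernatants through **3 kDa** membranes at 4,000 × g for 60 minutes at 4°C. This choice matters most. A 10 kDa membrane excludes intact enzymes, yet its filtrate sharply lowers transepithelial electrical resistance (TEER) at 1:10, usually with normal MTT viability. The resulting leak can pass for absorption. Centrifugation or freezing alone needs about fourfold more dilution, and acidification adds nothing.
4. Assay daidzein before and after ultrafiltration, because compounds carried by proteins or micelles may be retained. Heavy losses may make this preparation unsuitable.
5. Sterilize through a 0.22 µm filter and store at −80°C to preserve the samples.
6. Dilute 1:10 in serum-free, phenol red-free DMEM, a strength that monolayers generally tolerate. If DMEM interferes with detection, revalidate the barrier in the replacement buffer, especially if it is low in calcium.
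7. Pilot each digest on washed monolayers at both exposure times, since passing at one does not guarantee the other. These settings rest on few foods and other labs report mixed results, so your own check decides. Fatty or polyphenol-rich samples need particular care.
8. Read TEER immediately before and after exposure. Include medium-only wells, because washing itself disturbs resistance. Calculate normalized TEER (%) as 100 × (treated after/treated before)/(control after/control before).
9. Accept a condition only when normalized TEER and viability are both at least 80% of control, since survival alone does not show a tight barrier.
10. Dilute further after any failure. A failing water digest points to digestive fluid components, while failure of soy alone points to compounds released from it.
11. Move to 1:5 only after that food passes the same checks there, because tolerance differs among foods.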